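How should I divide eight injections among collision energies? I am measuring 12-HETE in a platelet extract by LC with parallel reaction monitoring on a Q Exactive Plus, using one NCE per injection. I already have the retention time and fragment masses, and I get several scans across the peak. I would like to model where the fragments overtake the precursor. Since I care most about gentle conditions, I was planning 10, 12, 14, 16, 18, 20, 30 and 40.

A quick fit to that series could give you a crossover that reflects the model more than the molecule. On the related Q Exactive HF, mediator spectra are often unchanged below about NCE 18. The same behavior would make your first five injections duplicates, and smooth curves handle such a shelf badly.

The exact boundary is not established for your Plus, so inject at 10, 18 and 20 first. Extract ions within 5 ppm, divide by each scan's summed intensity, and compare scans across the peaks.

If 10 matches 18 within scatter but 20 differs, use the other five injections at 22, 24, 27, 32 and 40. If 20 matches too, move upward until the spectrum changes and cluster your settings there. Go between 10 and 18 only if those two differ.

Fit each ion from the edge upward and check the residuals. A four-parameter model needs at least five different energies, and the shelf supplies just one. Accept a crossing only above the edge. If the fragment is already ahead on the shelf, write "unresolved."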